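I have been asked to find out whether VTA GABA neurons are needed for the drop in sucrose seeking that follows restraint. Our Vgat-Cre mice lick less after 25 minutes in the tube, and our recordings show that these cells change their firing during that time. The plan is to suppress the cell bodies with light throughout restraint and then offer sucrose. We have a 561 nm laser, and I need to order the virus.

My instinct is Arch, for its large currents. But I need 25 minutes of suppression, and currents measured in other preparations cannot promise that. In these neurons, eArch3.0 can fade within a minute, while eNpHR3.0 can hold for half an hour. With Arch, unchanged licking might only mean that the cells had resumed firing.

I will therefore inject Cre-dependent AAV5-eNpHR3.0, about 0.5 µL per side, wait at least four weeks, and use continuous light at about 10 mW. Fluorophore-only controls will get identical light.

The evidence is thin and labs disagree, so I need an optrode pilot covering all 25 minutes. I will calculate 100 × light-on firing / light-off firing, with both rates taken under restraint, using bins of seconds for the first minute and of minutes afterward. I will test each bin against 100% with Bonferroni-corrected one-sample tests and check that late suppression is about as deep as early suppression. Because sucrose comes after the laser stops, I will also record then to look for rebound.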